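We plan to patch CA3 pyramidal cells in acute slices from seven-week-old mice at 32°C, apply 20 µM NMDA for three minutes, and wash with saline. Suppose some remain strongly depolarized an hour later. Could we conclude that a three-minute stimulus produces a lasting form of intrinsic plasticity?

Your interpretation assumes that stimulation stops when delivery does. With a slowly clearing drug and a response that boosts its own drive, the true exposure can be longer and more damaging.

Here, residual NMDA might keep current flowing while depolarization holds off magnesium block. You could be calling injury plasticity.

In neighbouring CA1 at this age, that dose with only a wash leaves some neurons irreversibly depolarized, probably for this reason. In CA3 it remains a suspicion, so test it. Interleave your protocol with one in which five minutes of the antagonist APV, at 100 µM, immediately follows NMDA. Use saline containing 1.3 mM magnesium and 1 mM ascorbate for both. In CA1, this chase still permits long-term synaptic depression. Count the cells that stay depolarized in each arm. If continued receptor activation is responsible, the chased cells should return to near their original resting potential.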